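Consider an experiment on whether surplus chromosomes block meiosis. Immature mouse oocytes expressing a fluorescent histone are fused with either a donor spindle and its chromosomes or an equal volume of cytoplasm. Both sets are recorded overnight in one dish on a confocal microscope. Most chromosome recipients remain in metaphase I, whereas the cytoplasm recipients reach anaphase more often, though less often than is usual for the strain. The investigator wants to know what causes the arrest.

Sharing a microscope cancels imaging stress only when both groups tolerate it equally. Added chromosomes may lower that tolerance, so filming could enlarge or even create the arrest. Sluggish controls strengthen this concern, although healthy ones would not remove it.

Divide each batch of both recipient types between microscope and incubator, matching all other handling. Score polar bodies in all four groups at the same hour, and confirm segregation with chromosome spreads. Attribute to the transfer itself only the deficit that remains in unfilmed oocytes. Until then, report reduced anaphase entry under live imaging.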